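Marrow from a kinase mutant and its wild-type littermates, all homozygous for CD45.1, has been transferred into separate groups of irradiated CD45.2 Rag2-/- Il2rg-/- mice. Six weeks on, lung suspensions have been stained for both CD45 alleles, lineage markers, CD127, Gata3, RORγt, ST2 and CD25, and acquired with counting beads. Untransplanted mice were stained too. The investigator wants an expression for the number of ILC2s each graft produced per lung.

A flow gate counts every cell with the chosen markers, whichever animal made it. We can therefore write:

Observed cells = donor cells + host cells.

The last term matters when graft and recipient share a CD45 allele, because Rag2-/- Il2rg-/- lungs can hold immature Lineage- CD127+ cells, some Gata3-high, that lack ST2 and CD25. Reports of them are limited and mixed, and a glance at the untransplanted mice will show whether this colony has any.

Here, however, every donor is CD45.1 and every host is CD45.2. Selecting CD45.1+ CD45.2- events removes the host term, so the observed count is the donor count and the ordinary calculation applies.

Among live, single donor cells, count Lineage- CD127+ Gata3-high RORγt- events, using ST2 and CD25 as usual to show maturity. Cells and beads are sampled in the same proportion, which gives:

ILC2s per lung = ILC2 events × (beads added ÷ beads acquired) ÷ fraction of lung stained.

Compare this number directly between mutant and wild-type recipients. There is no host contribution to subtract and no need to genotype sorted cells.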